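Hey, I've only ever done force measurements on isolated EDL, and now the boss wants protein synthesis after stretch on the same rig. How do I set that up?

I'd use puromycin labeling (SUnSET), which needs only your rig and a western blot. Stretch one EDL and hold the other at the same starting length in a second bath. The control can sit on a fixed holder, but the lever for the stretched muscle must be able to impose length changes.

Dissect as usual, tie with silk, and set optimal length with a few twitches. Replace your usual Ringer or Krebs with high-glucose DMEM (25 mM glucose), gassed with 95% oxygen and 5% carbon dioxide. In Krebs, even with glucose and amino acids, stretch can activate mTOR signaling without measurably raising synthesis. Leave out serum and insulin, which raise the baseline. I'd start at 37°C with young mice, because warmth gives faster synthesis but larger muscles risk a hypoxic core. Equilibrate for 30 minutes, and replace the medium every 30 minutes.

A reasonable starting protocol is cyclic passive stretch to 15% beyond optimal length at about 1 Hz for 90 minutes. Record passive force throughout, since a slipped knot means no stimulus. Add puromycin to 1 µM in both baths for exactly the last 30 minutes. Then rinse in cold buffer, blot dry, trim the tendons, and freeze in liquid nitrogen immediately.

Homogenize with protease and phosphatase inhibitors, load about 20 µg, and keep each pair on the same gel. Probe with anti-puromycin and normalize the whole lane to a total protein stain. With the usual 12D10 antibody, use an IgG2a Fc-specific secondary to reduce background from the mouse's own IgG. Also blot phospho-p70 Thr389 to confirm that the muscle sensed the stretch.

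Before the real experiment, run a muscle without puromycin for background and a pair with and without 100 nM insulin as a positive control. Check in a few pairs that stretch raises puromycin incorporation itself, since phospho-p70 can't tell you that. Expect stretch to raise synthesis by tens of percent, so budget eight to ten mice and adjust once you know your scatter. Clean the baths and tubing after each day, as nutrient medium grows bacteria readily.

If you need absolute rates or expect small differences, switch to about 0.5 mM labeled phenylalanine, read by mass spectrometry or scintillation counting. Allow for the 0.4 mM unlabeled phenylalanine already in DMEM.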